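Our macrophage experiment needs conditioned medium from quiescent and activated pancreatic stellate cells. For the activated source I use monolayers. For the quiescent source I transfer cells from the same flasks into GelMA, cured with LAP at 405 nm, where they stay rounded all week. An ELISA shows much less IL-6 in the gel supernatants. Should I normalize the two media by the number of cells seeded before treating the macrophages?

Normalizing to seeded cells could pass off cell death as quiescence. Light-activated LAP can be lethal to stellate cells even at low exposures, which would explain both roundness and low IL-6. Assess viability before collecting more medium.

Remake both cultures from cells given 5 mM pH-neutral N-acetylcysteine in medium for two hours at 37 °C. Wash it away with three changes of PBS so the gels still form, then harvest and cast promptly. More cells should survive and interconnect by day 7. Normalize to live counts, and test activation markers separately, since survival does not establish quiescence.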